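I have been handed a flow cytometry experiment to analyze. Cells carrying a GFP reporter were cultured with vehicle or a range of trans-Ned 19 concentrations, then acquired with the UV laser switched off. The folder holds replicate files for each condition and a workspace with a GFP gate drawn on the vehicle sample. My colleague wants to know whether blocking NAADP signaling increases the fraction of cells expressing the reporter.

A quick export from that workspace could count drug fluorescence as reporter expression. Trans-Ned 19 can add signal to the GFP channel even without UV excitation, pushing negative cells over the vehicle gate. More drug would push more across, in every replicate.

I need GFP-negative cells treated with vehicle and each concentration, with matching activation, exposure, washes and instrument settings. I will place a cutoff at the 99.5th percentile of each control and use it only for reporter cells given that dose. For intensity, I will subtract the matching negative median on a linear scale.

To check, I will apply the vehicle gate to each treated negative sample and call the fraction above it f. Then (observed − f)/(1 − f) should roughly match my new frequencies, provided true positives clear the gate.

The evidence for this signal comes from one laboratory, so our own controls must decide. If they do not shift, one gate will do. If nobody ran them, I will call any modest increase unresolved and request a repeat.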